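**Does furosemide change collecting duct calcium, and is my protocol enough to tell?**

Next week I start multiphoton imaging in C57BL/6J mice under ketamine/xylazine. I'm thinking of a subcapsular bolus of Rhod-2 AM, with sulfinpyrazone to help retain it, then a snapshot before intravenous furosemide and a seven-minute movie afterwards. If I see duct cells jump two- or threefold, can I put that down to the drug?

**Best answer:** Not with that protocol. Your bolus will leave the ducts practically unstained, sulfinpyrazone or not. Get the dye in by micropuncture of a superficial tubule or adjacent interstitium: 10 µM, at 5–10 nl/min, for 15–20 minutes.

Once loaded, some cells make roughly threefold jumps with no drug at all, so replace the snapshot with a seven-minute movie and add vehicle-injected mice. Watch luminal diameter too, as furosemide could act indirectly through flow. Claim an effect only if peak size or frequency changes from baseline more than it does with vehicle.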